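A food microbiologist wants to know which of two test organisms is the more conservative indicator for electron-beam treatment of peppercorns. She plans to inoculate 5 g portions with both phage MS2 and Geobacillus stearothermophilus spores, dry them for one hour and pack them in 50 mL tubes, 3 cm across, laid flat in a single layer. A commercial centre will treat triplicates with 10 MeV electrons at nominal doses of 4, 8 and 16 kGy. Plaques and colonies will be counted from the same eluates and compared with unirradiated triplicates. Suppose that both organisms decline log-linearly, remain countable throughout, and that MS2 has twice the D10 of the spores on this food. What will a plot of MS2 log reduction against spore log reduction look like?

I picture a phage particle and a spore sitting on the same peppercorn. They dry for an hour, travel to the facility, receive a brief burst of electrons and wait to be eluted. Does either change state along the way? The spore is dry and far below its growth temperature, so it should stay dormant. MS2 may lose infectivity through drying or contact with pepper compounds, but the unirradiated portions lose it too. Provided they share the same waits and handling, that loss drops out of the log reductions.

Next I wonder whether the dose they experience matches the nominal setting. It could plausibly differ by roughly 10 to 20%, or vary between runs, which would bias a D10 calculated from nominal doses. But both organisms share each tube and are counted from the same eluate. Each log reduction is the actual dose divided by that organism's D10, so the dose cancels in their ratio. An overdosed tube simply moves further along the same line.

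Uneven dose within a tube could matter more, because sheltered survivors would dominate the counts and bend the relationship. However, 10 MeV electrons penetrate several centimetres of water, and these tubes hold only 5 g of loosely packed peppercorns in a single layer. Neither organism has anywhere substantial to shelter, and the modest dose build-up with depth affects both.

I expect a straight line through the origin with a slope of about 0.5, with MS2 log reduction on the vertical axis. Four logs of spore reduction will correspond to about two logs for MS2, and the points will lie below the line of equality. MS2 is therefore the more conservative indicator on these peppercorns. Dosimetry is needed for absolute D10 values, but not for this comparison.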